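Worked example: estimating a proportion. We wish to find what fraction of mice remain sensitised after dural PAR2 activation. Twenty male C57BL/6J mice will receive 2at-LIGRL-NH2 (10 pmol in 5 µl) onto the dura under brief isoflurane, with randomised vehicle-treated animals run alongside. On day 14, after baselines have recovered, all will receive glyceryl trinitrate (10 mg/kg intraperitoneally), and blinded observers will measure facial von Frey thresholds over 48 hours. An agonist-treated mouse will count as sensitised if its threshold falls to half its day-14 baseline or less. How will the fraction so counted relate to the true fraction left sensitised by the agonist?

The count is valid only if the challenge halves thresholds in sensitised mice while sparing the others, so each step needs checking for effects of its own. Brief isoflurane will have cleared long before day 14. The dural injection and its vehicle could leave slight sensitisation, but this should be minor with an intact dura. Repeated filament testing and handling can shift thresholds, and taking any crossing over 48 hours will collect some chance positives, though probably only a minority in habituated animals.

Glyceryl trinitrate stocks often contain ethanol and propylene glycol, which can irritate the peritoneum or briefly sedate. These effects depend on the formulation and are probably secondary to those of the drug itself.

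The dose of glyceryl trinitrate is the larger problem. Revealing latent sensitisation requires a challenge that does little in normal animals, typically around 0.1 mg/kg. The planned 10 mg/kg is a hundred times higher and is the standard dose for producing migraine-like mechanical hypersensitivity in naive mice. It can readily halve facial thresholds for several hours without any previous PAR2 activation. Using each mouse's own baseline does not remove this effect. As an illustration, if 40 percent were truly sensitised and 80 percent of the remainder crossed the cutoff anyway, the count would be 88 percent.

The counted fraction will therefore overestimate the true fraction, probably approaching all twenty mice even if few remain sensitised. Many vehicle-treated mice should meet the same criterion, which will expose the problem, but subtracting their rate cannot reliably recover the answer when both groups are near the ceiling. The challenge should be reduced to about 0.1 mg/kg, confirmed to be subthreshold in vehicle-treated mice, and scored at prespecified times, with the agonist fraction corrected for the remaining control response rate.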